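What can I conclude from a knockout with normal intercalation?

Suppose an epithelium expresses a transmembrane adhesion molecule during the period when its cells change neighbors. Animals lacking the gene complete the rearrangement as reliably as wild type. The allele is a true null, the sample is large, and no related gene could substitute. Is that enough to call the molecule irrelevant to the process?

No. You have shown that rearrangement succeeds when all cells lack it. Junctions compete, so equal loss may preserve a balance that loss from selected cells would upset.

Generate small, marked clones with that allele. Group cell clusters by whether the mutant cells lose contact, gain contact, or border the cluster, and whether one or both partners are mutant. Keep these groups apart, because averaging can bury an effect. After normal rearrangement ends, compare each group's proportion of failures with fully wild-type and fully mutant clusters. An excess in mixed clusters suggests that differences between neighbors matter.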